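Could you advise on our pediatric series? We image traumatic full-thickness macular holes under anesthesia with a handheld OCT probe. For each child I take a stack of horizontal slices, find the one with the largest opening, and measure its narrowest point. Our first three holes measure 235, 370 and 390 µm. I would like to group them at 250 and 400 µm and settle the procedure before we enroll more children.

All three may belong one group higher. Size means the narrowest gap in the hole's widest meridian, which lies off-horizontal roughly three times in four, so horizontal slices read low on any instrument.

From now on, take about 24 centered radial sections, choose the widest meridian, and measure its waist. Report your existing values as approximate lower bounds, with scan mode and probable group. Standard rasters fall short by roughly 45 to 50 µm, and dense ones probably by less. That allowance may not transfer to your probe, so scan some eyes both ways.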